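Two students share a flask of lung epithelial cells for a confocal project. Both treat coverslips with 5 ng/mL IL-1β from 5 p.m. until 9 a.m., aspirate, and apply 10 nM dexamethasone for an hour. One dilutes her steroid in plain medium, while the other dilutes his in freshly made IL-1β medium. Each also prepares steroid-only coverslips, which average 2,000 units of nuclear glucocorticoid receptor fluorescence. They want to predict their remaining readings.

IL-1β appears to lower nuclear receptor appreciably only when cells have had prior exposure and still have the cytokine during the steroid challenge.

**1. What should each student expect?**

She should expect roughly 2,000 units, because her medium change removed the cytokine. He should expect roughly 0.7 × 2,000, or 1,400 units. Predicting the same drop for both assumes that an effect which develops slowly must also fade slowly, and it need not last even an hour.

**2. Won't overnight receptor depletion lower her reading anyway?**

She should not count on it. Depletion at this dose is modest and need not produce a detectable nuclear deficit. A small decrease remains possible, since the evidence is limited and the mechanism unresolved.

**3. How can they check that both phases are needed?**

They should cross overnight cytokine with challenge cytokine, giving four steroid arms with identical medium changes, plus vehicle and cytokine-only controls. After scaling steroid alone to 100, they calculate (continuous − pretreatment only) − (co-treatment only − steroid only) across independent experiments. They should expect about −30, meaning more than additive inhibition.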